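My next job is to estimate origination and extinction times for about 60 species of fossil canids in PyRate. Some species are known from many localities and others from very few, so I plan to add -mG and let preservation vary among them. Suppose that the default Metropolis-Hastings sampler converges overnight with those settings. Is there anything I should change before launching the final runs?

I remember a warning about -mG, so I should work out whether it applies. In PyRate v3, on some large genus-level brachiopod and bivalve datasets, it gives posterior values that occasionally jump late in a run. But that happens with the Gibbs sampler, which people turn to when the default won't converge. My canids converge under Metropolis-Hastings, where -mG remains appropriate. Removing it would only cost me the differences among species that I want to model. I'll keep -mG, check traces and effective sample sizes as usual, and launch the runs.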